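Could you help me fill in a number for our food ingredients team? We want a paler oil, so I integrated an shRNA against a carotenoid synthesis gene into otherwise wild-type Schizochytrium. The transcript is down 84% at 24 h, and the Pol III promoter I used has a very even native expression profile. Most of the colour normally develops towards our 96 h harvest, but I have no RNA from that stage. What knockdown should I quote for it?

Quote roughly 64–70%, clearly marked as an estimate. Hairpin silencing in Schizochytrium wanes during a batch despite an even promoter profile, perhaps because the cells have no RNA-dependent RNA polymerase to amplify it. Adding that enzyme wins back about 20% at 96 h, so use this as a stand-in for the loss. Taken as percentage points, it gives 84 − 20 = 64%, and taken as relative, it gives 84/1.2 = 70%. The evidence for that size is thin, so compare harvest RNA from three independent transformants with the parent before promising a specification.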